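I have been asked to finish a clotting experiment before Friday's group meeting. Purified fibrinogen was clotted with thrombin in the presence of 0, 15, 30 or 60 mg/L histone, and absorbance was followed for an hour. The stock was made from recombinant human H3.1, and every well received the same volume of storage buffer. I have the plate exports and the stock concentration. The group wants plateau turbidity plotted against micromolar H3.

The conversion requires that the protein in the stock really be H3. That would be doubtful with the arginine-rich calf thymus fraction, type VIII-S, whose name describes amino acid content. Evidence from a single laboratory indicates that it is mostly H4 and H2 variants, so I would report it by mass as mixed core histones and have the lot analyzed.

Our stock is recombinant H3.1. It was expressed as a single histone, with no thymus chromatin to bring the others along, so I can convert directly.

Dividing mg/L by 15.3 kDa gives 0, 0.98, 1.96 and 3.92 µM. I will subtract the appropriate blank from each trace, take the plateau, and plot the replicates at those concentrations. The buffer is matched, so I can attribute a reproducible departure from the zero-dose wells to the added H3.

The vertical axis will say turbidity, since a claim about fiber thickness would need electron microscopy. The horizontal axis will say recombinant H3.1 in µM, as requested.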